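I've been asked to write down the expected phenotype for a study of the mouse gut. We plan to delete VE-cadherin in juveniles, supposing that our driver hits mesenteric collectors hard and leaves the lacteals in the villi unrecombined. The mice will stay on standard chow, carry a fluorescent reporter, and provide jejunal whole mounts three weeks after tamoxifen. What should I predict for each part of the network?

The collectors are easy, since they lose a major adhesion protein. What gives me pause is that the untouched part of the network has to empty through the broken part. Anything that relies on an outflow may deteriorate when that outflow fails, whatever its own genotype.

Lacteals send their lymph on to the mesenteric collectors. A prediction copied from the recombination map could therefore understate the damage, and we might later blame abnormal lacteals on leaky Cre.

In juvenile ear skin, disrupting collectors through Efnb2 loss disorganizes the buttons of untargeted capillaries within two weeks, with no further insult, probably through impaired flow. Lacteal damage after VE-cadherin deletion has also been attributed to collector failure. That justifies a suspicion here, although it gives me neither timing nor severity.

I'll predict collector defects with possible secondary lacteal damage, even on ordinary chow. To find out, I'll compare lacteal shape and junctions with the same jejunal region in tamoxifen-treated, Cre-negative littermates. If the lacteals are abnormal, I'll check their reporter, examine an earlier harvest, and follow a fed fluorescent lipid. An indirect effect should show up as unrecombined lacteals, collector damage that comes first, and poor drainage.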